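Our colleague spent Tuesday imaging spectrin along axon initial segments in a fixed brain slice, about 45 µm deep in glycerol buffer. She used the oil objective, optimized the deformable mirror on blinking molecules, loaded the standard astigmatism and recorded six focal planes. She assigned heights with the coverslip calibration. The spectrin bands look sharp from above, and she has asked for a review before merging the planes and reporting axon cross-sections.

Correcting and then loading the standard astigmatism is the usual routine, but it assumes that correction restores the coverslip spot shapes. At 45 µm, leftover higher-order spherical aberration suppresses ellipticity even in glycerol. Her heights are probably compressed, and sharp bands say nothing about z. She should inspect side views for flattened, disconnected slabs.

A fresh calibration would not recover the lost precision, because axial error scales inversely with the slope of width difference against z. She should acquire again with stronger astigmatism.

To choose it, she should simulate the point spread function at her imaging depths, using her NA and her oil and buffer indices. After refocusing and subtracting only the mirror's corrected modes, she should add trial amplitudes and fit the spots with her own software. The amplitude that best reproduces the coverslip curve is the one to apply after optimization.

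Once drift and focal shift are corrected, shared structures should coincide between planes. Successful stitching would still not establish absolute diameters, which need an independent check.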